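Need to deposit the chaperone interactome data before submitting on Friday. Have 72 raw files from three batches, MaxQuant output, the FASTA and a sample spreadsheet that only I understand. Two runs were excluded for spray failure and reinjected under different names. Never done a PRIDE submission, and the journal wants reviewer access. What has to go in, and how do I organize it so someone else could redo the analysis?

Submit to PRIDE today, because reviewer access follows validation, which can take several working days. Standard MaxQuant tables normally go in as a "partial" submission, which most journals accept.

1. Register and install the PRIDE Submission Tool.

2. Gather every raw file you searched, keeping the names unchanged so they match the output. Check whether your 72 includes the two failures, and confirm that MaxQuant used the reinjections.

3. Zip the MaxQuant txt folder, and add mqpar.xml and the exact FASTA, noting the software version and database release.

4. Rewrite your spreadsheet with one row per raw file, giving sample, bait, condition, control status, biological replicate and batch. Use an SDRF-Proteomics template, and check the filenames against summary.txt.

5. Write a README linking each failed run to its replacement and explaining the exclusion. I'd omit the failed files unless they were searched. Describe filtering, normalization, imputation, batch handling and statistics, and include your scripts or Perseus session and final tables.

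6. Enter the description, protocols, organism, instrument and modifications. Label raw files RAW and MaxQuant output SEARCH, then upload over a wired connection, using FTP if Aspera is blocked.

7. Put the PXD accession in your data availability statement and give the journal the reviewer credentials, testing them first. The data stay private until release.

If the accession hasn't arrived by Friday, ask the editor whether it can follow in a few days.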